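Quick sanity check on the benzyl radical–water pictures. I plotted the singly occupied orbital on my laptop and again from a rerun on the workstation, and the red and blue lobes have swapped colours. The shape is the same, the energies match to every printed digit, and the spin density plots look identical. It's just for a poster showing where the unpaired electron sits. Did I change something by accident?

No, nothing is wrong. The two colours show the positive and negative phases of the orbital, and its overall sign is arbitrary. Multiplying the whole orbital by minus one changes nothing physical, and tiny numerical differences between machines can decide which sign comes out. Your matching energies and spin densities confirm that both runs found the same state.

Use either picture, and swap the colours in your viewer if you want it to match other panels. For showing where the unpaired electron sits, I would pick the spin density, with an isovalue around 0.002 to 0.005 atomic units stated in the caption. Its colours do have physical meaning, marking excess alpha and beta spin, so give it a different palette if the orbital appears alongside it.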